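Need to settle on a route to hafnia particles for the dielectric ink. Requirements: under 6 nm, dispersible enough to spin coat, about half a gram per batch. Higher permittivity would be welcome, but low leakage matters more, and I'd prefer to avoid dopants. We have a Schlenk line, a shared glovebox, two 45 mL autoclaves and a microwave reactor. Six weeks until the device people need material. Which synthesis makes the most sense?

I'd use hafnium chloride in benzyl alcohol in the microwave. It gives undoped monoclinic particles around 4 to 5 nm, with permittivity near 18 before porosity lowers it.

Start with 0.4 mmol in 4 mL of anhydrous solvent, loaded in the glovebox, at 220 °C for three hours. Pool seven or eight runs per half gram, watching the pressure and venting the HCl in a hood. Wash with ether, then disperse in chloroform with dodecanoic acid and a little oleylamine. Purify thoroughly with acetone, since residual chloride promotes leakage.

If pooling is too slow or chloride persists, use hafnium tert-butoxide in your autoclaves, half full, at 220 °C for two to four days, and check the size.

Make test capacitors by week three, because pinholes and ligand removal will probably govern leakage. If permittivity falls short, try undoped tetragonal dots, made by tipping premixed hafnium chloride and isopropoxide into trioctylphosphine oxide already at 340 °C under argon (ramping gives monoclinic rods). The phase may not survive film processing, so recheck by diffraction.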